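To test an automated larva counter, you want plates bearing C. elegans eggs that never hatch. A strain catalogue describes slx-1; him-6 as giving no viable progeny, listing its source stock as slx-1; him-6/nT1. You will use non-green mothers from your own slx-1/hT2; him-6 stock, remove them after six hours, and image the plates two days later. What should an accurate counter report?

**Model answer.** A reference value is being borrowed from material prepared in a different way. Such a value may reflect the preparation as well as the material, so matching labels don't guarantee matching behaviour. Here the genotypes match but the parental stocks differ. Anyone expecting zero would mistake real larvae for false detections, and might tune the counter to miss them.

It should report larvae from about 15–20% of the eggs. Homozygous slx-1; him-6 mothers give no viable progeny when derived from him-6/nT1, but give that fraction when derived through hT2, even though the balancer is gone in both cases. The cause is unknown, and the hT2 value is the more credible for the genotype. Do not use these plates as blanks. Check the counter against manual counts, and accept a genotype as completely lethal only once that has been confirmed through a different balancer.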